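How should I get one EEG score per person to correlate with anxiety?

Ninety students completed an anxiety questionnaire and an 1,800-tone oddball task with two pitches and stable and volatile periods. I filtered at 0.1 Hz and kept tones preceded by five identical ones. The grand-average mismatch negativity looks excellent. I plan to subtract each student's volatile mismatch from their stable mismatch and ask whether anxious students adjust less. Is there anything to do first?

Rebuild the scores with a minimum of two identical predecessors. Count any pitch change meeting that minimum as a deviant, and the third tone in a run as a standard, in both periods.

Your score combines four averages, so its error is σ√(1/n₁ + 1/n₂ + 1/n₃ + 1/n₄), where σ is single-trial noise and each n is a trial count. Your present rule probably leaves 50 or 60 trials per average, and your filter lets drift inflate σ. Noisy scores pull a correlation towards zero, however good the grand average looks. Relabelling should roughly double the counts and halve the error variance.

Before looking at anxiety, declare this version primary and fix a central electrode window around 200 ms. Count the retained trials, and estimate score reliability from odd and even trials, since it may still be modest. Then report the correlation and its interval, with five-tone and run-length-matched versions as checks. The evidence for two over five is narrow and concerns group effects, so your reliability check matters.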